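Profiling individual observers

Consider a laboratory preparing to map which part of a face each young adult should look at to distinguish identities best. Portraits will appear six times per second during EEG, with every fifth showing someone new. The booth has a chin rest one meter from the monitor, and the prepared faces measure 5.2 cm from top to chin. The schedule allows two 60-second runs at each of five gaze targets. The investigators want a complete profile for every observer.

A 5.2 cm face at one meter subtends just 3°, too little for dependable individual profiles. Keeping all features near the fovea sounds helpful, but it greatly reduces the identity signal without clearly making gaze position irrelevant. On this schedule, roughly six observers in seven would lack a significant response at one or more targets.

The decisive step is therefore to resize the portraits. Use height = 2 × distance × tan(angle/2), with an angle of at least 6.7°. Here that means about 11.7 cm. Detection plateaus there, and amplitude gains little beyond 6.7–8.5°.

Next, forecast the yield. A per-condition detection rate p across k conditions gives a cautious estimate of p^k complete profiles per recruit. With p around 0.85–0.9 for the enlarged faces, budget for about half. Place the targets on the left eye, right eye, nose, mouth and just below the nasion, the dip at the top of the nose. The last is a tentative compromise for sessions limited to one target.

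After recording, identify the oddball harmonics in the group spectrum and discard base-rate multiples. Within each observer and condition, add the segments centered on those harmonics and pool occipitotemporal sites. Take about 20 surrounding bins as noise, dropping the immediate neighbors and the two most extreme. A response counts when z = (target amplitude − noise mean)/noise SD exceeds 1.64. Inspect the base response for synchronization, remembering that it cannot vouch for image size.

Finally, provided most observers pass at every target, compare baseline-corrected amplitudes. A candidate preference lies more than 2.5 scaled median absolute deviations above the observer's median. Repeat the recording before trusting it, and retest at other targets before describing anyone as a poor discriminator. These expectations are approximate. Longer runs should improve detection, and other image sets need piloting.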